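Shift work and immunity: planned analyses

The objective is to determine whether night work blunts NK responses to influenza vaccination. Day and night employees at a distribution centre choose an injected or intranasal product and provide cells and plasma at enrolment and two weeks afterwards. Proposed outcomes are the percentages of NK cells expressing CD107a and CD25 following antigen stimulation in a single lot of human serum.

The primary outcome will instead be change in antigen-induced IFN-γ, within cytomegalovirus strata, using that lot with and without protein G depletion. The lot's influenza antibodies support both proposed markers regardless of vaccination, obscuring schedule effects. Moreover, CD25 reflects IgG and type I interferon rather than measurable IL-2 help.

The antibody outcome will be CD107a with post-vaccination minus pre-vaccination autologous plasma, both on enrolment cells, reported per product. Gains are anticipated only after injection. Because published findings are inconsistent, analysts must verify the direction in our samples before comparing shifts.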